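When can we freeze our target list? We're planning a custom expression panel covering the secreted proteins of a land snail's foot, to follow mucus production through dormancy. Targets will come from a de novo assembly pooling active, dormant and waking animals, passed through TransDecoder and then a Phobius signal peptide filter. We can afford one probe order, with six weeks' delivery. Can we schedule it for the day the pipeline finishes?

Best answer: People will warn you about missing genes expressed in only one state, but your pooled assembly covers all three. I'd be more concerned about committing to a list in which membership depends on an unconfirmed first residue. A screen that looks for something at the head of a sequence can miss it when extra material is attached in front, and later measurements never revisit the omissions.

In your pipeline, TransDecoder can supply that extra material by starting upstream of the real start codon. Phobius may then label a signal peptide as transmembrane. That mucus protein gets no probe, and no amount of replication will bring it back.

Schedule the order after a correction round. From all ORFs, including the 5′-partials, gather the negatives with a helix beginning in the first 70 or so residues. Trim each to the nearest methionine preceding its helix and rerun Phobius, retaining those that acquire a signal peptide. The window is untested, so plot the rescued fraction against helix position and widen it if rescues are still common at the limit. Allow time to check new starts against homologs, since trimmed anchors can slip through. Freeze the list once the supported rescues have joined your original hits.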